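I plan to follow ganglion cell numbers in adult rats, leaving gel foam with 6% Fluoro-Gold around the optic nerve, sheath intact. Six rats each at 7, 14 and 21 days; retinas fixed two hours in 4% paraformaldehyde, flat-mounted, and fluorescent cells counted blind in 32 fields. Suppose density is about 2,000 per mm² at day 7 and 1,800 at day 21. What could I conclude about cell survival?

Fluoro-Gold enters axons and travels back to ganglion cell bodies, so the count depends on uptake and retention as well as survival. With the sheath intact, loading relies on diffusion and may vary between rats. Label can weaken over weeks, while prolonged exposure to concentrated tracer may injure axons. Microglia that engulf dying cells also become fluorescent and can mask losses unless excluded by shape.

The difference here is 10%, measured in different animals. If the standard deviation between rats is roughly 200 cells per mm², six per group gives a 95% interval on the difference of about ±260, which includes no change. Counting 32 fields improves each rat's estimate but does not add replicates.

Labelled cell density is therefore largely maintained to day 21, but the drop does not establish that 10% of the cells died. Sampling variation, weaker labelling and modest death all fit. To separate them, stain the same retinas for RBPMS and compare with untreated eyes. Stable RBPMS counts with fewer tracer-positive cells would indicate lost label.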